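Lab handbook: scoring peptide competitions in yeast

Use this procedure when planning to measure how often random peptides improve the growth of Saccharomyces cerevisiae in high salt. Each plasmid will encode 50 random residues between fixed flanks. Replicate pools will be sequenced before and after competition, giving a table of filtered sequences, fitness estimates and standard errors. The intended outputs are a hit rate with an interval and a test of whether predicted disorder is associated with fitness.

Sort the sequences into families before estimating anything. In E. coli libraries, near-identical relatives can pass filters and recur in all replicates, with one family reaching about a fifth of the retained sequences. How often this happens in yeast is not established, but clustering costs little, so we do it routinely.

1. Count residue mismatches for all pairs, including the fixed flanks. Unrelated inserts should differ at about 47 of their 50 random positions, so near matches indicate relatedness.
2. Link pairs within a mismatch cutoff and treat each connected group as a family. Try cutoffs from 6 to 29 and choose one with stable membership, so that the grouping does not hinge on an arbitrary number.
3. Record the sequence total, family total, family sizes and hits in the largest families. Relatives with similar fitness repeat the same evidence, which makes per-sequence intervals too narrow and can skew the answer.
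4. Choose the member with the highest w = 1/SE² as each family's representative. Choosing by precision avoids simply picking the most flattering fitness value.
5. Divide significantly rising representatives by the number of families, and calculate a binomial interval from those counts. Label the rate as applying to detectable families, because read filters probably favor less harmful peptides.
6. Regress fitness on disorder with family as a random effect, which accounts for resemblance among relatives. Repeat with representatives only to confirm the conclusion, remembering that this fit may have less power.
7. If you need R², reduce fitness and disorder to Σwx/Σw within each family, where x is the variable being averaged, and weight each point by Σw. A large family can still weigh heavily, so show the representative fit alongside it.
8. Submit the family-based results. If every cluster has one member, sequences and families coincide, and you should use the ordinary per-sequence analysis.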